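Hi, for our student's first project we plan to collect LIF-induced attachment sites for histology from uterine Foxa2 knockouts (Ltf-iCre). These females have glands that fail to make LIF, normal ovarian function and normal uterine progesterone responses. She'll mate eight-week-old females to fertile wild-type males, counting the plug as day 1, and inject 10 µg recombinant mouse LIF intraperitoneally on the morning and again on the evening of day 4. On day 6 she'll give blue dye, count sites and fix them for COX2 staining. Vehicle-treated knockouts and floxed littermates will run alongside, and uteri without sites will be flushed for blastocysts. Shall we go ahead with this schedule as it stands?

With the plug as day 1, blastocysts are in the uterus on day 4, when the morning oestrogen rise normally induces glandular LIF, and attachment begins late that night. Morning and evening injections on day 4 therefore replace the missing signal when it is needed. Injected LIF clears quickly, but it acts as a trigger, and two 10 µg doses are in the range I remember being used to rescue implantation in LIF-deficient mice.

Could these uteri lack something that LIF cannot replace? That would worry me with a neonatal Foxa2 deletion, which prevents gland formation and compromises decidualization. Ltf-iCre acts around sexual maturity, however, and these females have glands. Their ovarian function and progesterone responses are normal too, so I see no reason to add hormones. Any later requirement for other gland products matters little for a day 6 collection.

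Incomplete deletion in young females could let some implant unaided. By eight weeks they should have been cycling for a few weeks, the glands are stated not to make LIF, and the vehicle-treated knockouts would expose any leakiness.

Then there is the collection time. Day 6 is more than a day after normal attachment, so even slightly delayed sites should show as blue bands. COX2 is still expressed around the embryo then, although its stromal distribution shifts towards the mesometrial side. The sections will show early decidualization as well as an attached embryo, which suits collecting rescued sites, and the floxed littermates provide the reference for stage and staining. Finally, a plugged female may have no sites because she never conceived, but flushing for blastocysts helps distinguish that from failed attachment.

I see little risk in this schedule beyond the ordinary loss of a few non-pregnant females. Yes, she should go ahead with it as it stands.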